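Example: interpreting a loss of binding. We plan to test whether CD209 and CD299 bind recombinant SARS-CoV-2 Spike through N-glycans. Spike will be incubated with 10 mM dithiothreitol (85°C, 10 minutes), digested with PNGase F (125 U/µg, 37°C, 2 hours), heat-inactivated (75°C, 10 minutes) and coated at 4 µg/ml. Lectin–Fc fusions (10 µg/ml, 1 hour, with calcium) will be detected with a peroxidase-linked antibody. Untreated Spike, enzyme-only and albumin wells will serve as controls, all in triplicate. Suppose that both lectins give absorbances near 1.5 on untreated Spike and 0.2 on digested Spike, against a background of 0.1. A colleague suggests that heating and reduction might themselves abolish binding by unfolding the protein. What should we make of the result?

The obvious reading is that both lectins bind Spike through its N-glycans. After subtracting background, the signal falls from 1.4 to 0.1, a loss of about 93%, following treatment with an enzyme that removes those glycans.

The colleague is right that dithiothreitol at 85°C will unfold Spike, and untreated Spike does not control for that step. For unfolding to explain the loss, though, the lectins would need to recognize a folded protein surface, or a glycan arrangement that disappears almost completely on denaturation. CD209 and CD299 are C-type lectins whose calcium-dependent sites bind sugars directly, particularly oligomannose chains. Those chains survive this heating and reduction and remain covalently attached. Full-length Spike has about 22 N-glycosylation sites per chain, so even unfolded molecules coated on plastic offer many sugars to a multivalent lectin–Fc fusion. This is the same reason that lectins can detect boiled, reduced glycoproteins on blots.

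Unfolding could alter glycan spacing or coating efficiency enough to move the signal somewhat. However, denatured proteins generally adsorb well to polystyrene, and a still-glycosylated coat would be very unlikely to lose nearly all binding to both lectins. The main effect of denaturation here is to let PNGase F reach sites that the folded protein shields. Spike taken through the same steps without enzyme would document this directly and should remain strongly positive, but the interpretation need not wait for it.

The original reading holds: binding of CD209 and CD299 to Spike in this assay depends largely on N-glycans. The remaining 0.1 above background could reflect a few undigested glycans or nonspecific sticking, and is too little to argue for a separate protein-binding site.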